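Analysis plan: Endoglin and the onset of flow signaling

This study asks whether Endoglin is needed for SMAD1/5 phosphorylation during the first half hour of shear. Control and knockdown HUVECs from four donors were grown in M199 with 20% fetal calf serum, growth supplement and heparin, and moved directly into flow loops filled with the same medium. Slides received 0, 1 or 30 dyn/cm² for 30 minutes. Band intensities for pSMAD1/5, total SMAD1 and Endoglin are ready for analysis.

A standard matched comparison will answer the question. Endoglin can appear falsely indispensable when starvation and low serum leave little BMP9 or BMP10 to capture. These cells remained in 20% serum, giving an estimated 0.2 × 0.5–15 ng/mL, or 100–3,000 pg/mL BMP9, above the approximately 50 pg/mL that half-activates ALK1. No additional serum condition is needed.

1. We will verify Endoglin depletion for each donor and confirm that bands lie within the linear detection range.
2. We will divide pSMAD1/5 by total SMAD1 and take logarithms.
3. We will subtract the corresponding static value from each sheared value to obtain induction.
4. We will compare knockdown and control induction at each shear, paired by donor, and report ratios with confidence intervals alongside the static levels.

Reduced induction will be read as a contribution of Endoglin to the early response. Similar induction with a narrow interval will indicate that the response tolerates this degree of depletion. Conclusions will apply to cultured cells at 30 minutes.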